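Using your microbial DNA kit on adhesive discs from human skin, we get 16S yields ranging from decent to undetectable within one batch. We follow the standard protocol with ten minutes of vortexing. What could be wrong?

The likeliest cause is variable biomass near the detection limit, compounded by uneven lysis when discs stick to themselves or the tube. For successive discs from one spot, check yield against strip number, as bacteria mainly occupy the outer layers. Upper buttock signal can vanish by about 15 strips, though this may not hold everywhere.

Place discs with the adhesive facing inward, check that the beads move freely, and use a horizontal vortex adapter or two 45-second bead-beater runs. Standardise sampling pressure and depth, pool two or three discs per site, and use the minimum elution volume.

To separate the causes, run 16S qPCR on failed extracts neat and diluted tenfold. Improvement on dilution indicates inhibition, so dilute or clean them up. Also extract several unused discs spiked with equal amounts of mock community cells, alongside a blank. Variable recovery implicates extraction, while good, consistent recovery points to sampling. If yields stay low, try moistened flocked swabs.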